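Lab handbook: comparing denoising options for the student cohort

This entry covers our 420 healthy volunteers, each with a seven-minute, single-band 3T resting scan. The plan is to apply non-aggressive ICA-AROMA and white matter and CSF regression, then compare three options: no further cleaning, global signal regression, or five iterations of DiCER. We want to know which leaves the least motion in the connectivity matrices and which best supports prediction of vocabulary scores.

Repeat everything from ICA-AROMA onward about ten times. In scans like ours, rerunning identical data changes both motion metrics and prediction accuracy. A large cohort does not average this away, so one pass per option is an unsafe basis for ranking them.

1. Freeze preprocessing, participant exclusions and cross-validation folds. Differences between runs will then come from denoising.
2. Run ICA-AROMA on the whole cohort ten times with different random starts. ICA converges on different components from different starting points, and a fixed seed only reproduces one of those solutions. Ten is a starting value, so book roughly ten times the usual computation.
3. Carry each run separately through nuisance regression, each of the three options, filtering and connectivity estimation. This matters most, because later steps change the spread. Variability is lower but still present with nuisance regression alone, and global signal regression makes distance dependence more variable.
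4. Run DiCER afresh within each repetition of that option. It widens the spread, and five iterations can roughly double the range of mean QC-FC and flip its sign. Whether it magnifies ICA's differences or adds its own is unsettled, but repeating both steps covers either case.
5. Within each run, correlate every edge with mean framewise displacement across participants to obtain QC-FC. Average over edges, and correlate the edge values with inter-regional distance to obtain distance dependence. These describe the amount and spatial pattern of residual motion.
6. Fit and score the vocabulary model within each run. With DiCER, accuracy can vary between reruns by as much as the typical gain from switching pipelines.
7. Keep all ten results for each option. Repetition reveals the spread without making any single run more stable.

Bring the mean, minimum and maximum of every outcome to lab meeting, and judge each gap between options against those ranges.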